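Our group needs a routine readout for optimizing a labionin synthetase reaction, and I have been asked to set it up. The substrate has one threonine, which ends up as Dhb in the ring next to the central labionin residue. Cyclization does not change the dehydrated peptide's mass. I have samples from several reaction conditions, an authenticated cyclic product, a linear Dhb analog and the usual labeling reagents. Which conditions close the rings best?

Choosing whichever sample takes up the least thiol could penalize success. Forming labionin can turn that otherwise sluggish Dhb into a good acceptor, probably because distortion outweighs shielding by the quaternary carbon. Even perfect product might become mostly adduct in five hours. I will score closure by loss of iodoacetamide labeling (+57.02 Da) and suppressed ring fragmentation, then confirm labionin in derivatized hydrolysates by LC-MS. Since activation is documented for only one scaffold, I will check both reference peptides with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C for one and five hours.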